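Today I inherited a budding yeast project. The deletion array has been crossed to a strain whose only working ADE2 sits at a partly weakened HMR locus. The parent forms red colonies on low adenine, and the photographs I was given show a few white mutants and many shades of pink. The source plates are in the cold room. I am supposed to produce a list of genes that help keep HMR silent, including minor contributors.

I could sort the photographs by paleness, and that should find the strong mutants. The minor contributors are the difficulty. Pigment may change for reasons unrelated to silencing, whereas growth without adenine requires the reporter to supply enough enzyme. With centromeric ade6+ in fission yeast, middling growth is something like four times richer in known silencing genes than middling colour. That evidence is thin and concerns another organism, so I will start from growth and test whether the advantage carries over.

First I will pin everything in quadruplicate on minimal agar lacking adenine, with the other required supplements, and on a supplemented plate to reveal sick strains. I need the parent, a strong mutant and a mild one. Here sir2Δ is a strong control, so I must find a partial mutant already established for this reporter. I will incubate at 30°C until that mutant pulls away from the parent.

Then I will grade size as 1 for strong, 2 for intermediate, 3 for just above the parent and 4 for parental. Every 1 and 2 goes on my list. A red colony stays if it grows, and pink alone earns no place.

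For each grade of growth and colour, I will divide the number of known silencing genes by the number of strains. That shows which readout works better here. I will extend the list until known genes stop appearing and check that mild ones are included.

Finally, I will confirm deletions by PCR in both hits and missed known genes, and measure transcripts from a native silent locus by RT-qPCR in a suitable strain, starting with a twofold threshold. Negatives get a URA3 reporter at the same site to expose adenine-specific effects. My report should say that known genes are only a proxy for accuracy, so some discarded pink strains may be real.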